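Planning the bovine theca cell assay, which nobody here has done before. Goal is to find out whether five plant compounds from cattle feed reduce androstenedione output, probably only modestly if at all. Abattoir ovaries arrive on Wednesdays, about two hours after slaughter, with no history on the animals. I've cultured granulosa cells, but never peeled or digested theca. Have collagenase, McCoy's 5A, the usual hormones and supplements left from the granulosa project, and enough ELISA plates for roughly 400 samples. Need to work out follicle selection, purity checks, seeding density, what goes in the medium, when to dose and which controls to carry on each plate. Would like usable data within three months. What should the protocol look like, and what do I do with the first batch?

I'd use a six-day serum-free culture with low LH, and spend the first batch testing the cells and assay without plant compounds.

Pool clear, well-vascularised 4 to 6 mm follicles from at least ten ovaries to average out animal history. Halve them, scrape and rinse away the granulosa, and peel the theca interna with fine forceps. Digest in 1 mg/mL collagenase with a little DNase for 45 to 60 minutes at 37°C, then strain and wash. Seed 75,000 viable cells per well in 96-well plates, filling edge wells with PBS.

Use 200 µL McCoy's 5A with 0.1% BSA, 2 mM glutamine, antibiotics, 10 ng/mL insulin, 5 µg/mL transferrin, 5 ng/mL selenite and about 0.1 ng/mL LH, at 38.5°C. Leave out FSH and especially the androstenedione used in granulosa medium. Serum and high LH encourage luteinisation. Change medium and dose at 48 and 96 hours, collecting at 144. That means Friday, Sunday and Tuesday.

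With the first batch, compare 0, 0.03, 0.1, 0.3 and 1 ng/mL LH at 50,000 and 75,000 cells in triplicate, and establish the ELISA dilution. Look for at least a doubling with LH and replicate CVs below about 15%. Check purity by qPCR against saved granulosa, expecting high CYP17A1 and minimal FSHR and CYP19A1. If output fades, dose from 24 to 72 hours instead.

Then run five independent weekly pools, testing each compound at 0.1, 1 and 10 µM in triplicate. Each plate needs six vehicle wells (0.1% DMSO throughout), plus triplicates without LH, with 1 µM ketoconazole and without cells. That totals 300 samples, leaving 100 for pilots and checking compound interference in the ELISA. Finish with a neutral red viability assay, since plant polyphenols can reduce MTT directly.

Analyse log concentrations with pool as a block, since modest effects otherwise vanish in weekly variation. Two pilot weeks and five experimental weeks leave a month for failed batches.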